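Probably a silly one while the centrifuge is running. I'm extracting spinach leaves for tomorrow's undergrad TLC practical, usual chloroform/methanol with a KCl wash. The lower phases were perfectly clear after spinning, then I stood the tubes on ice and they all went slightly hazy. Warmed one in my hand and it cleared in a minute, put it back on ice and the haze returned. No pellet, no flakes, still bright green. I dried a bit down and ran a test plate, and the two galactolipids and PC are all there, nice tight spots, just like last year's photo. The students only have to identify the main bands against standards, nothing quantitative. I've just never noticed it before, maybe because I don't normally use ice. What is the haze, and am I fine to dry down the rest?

The haze is water, and you're fine to dry down the rest. The lower phase is saturated with water after the wash, and cooling lowers its solubility, so some separates as tiny droplets that redissolve on warming. Your test plate confirms that the lipids are in good shape.

Let the tubes return to room temperature, transfer the lower phase without any upper layer, and dry it under nitrogen as usual. If a bead of water lingers at the end, add a little ethanol or chloroform/methanol and evaporate again.

Redissolve in chloroform/methanol (2:1) at the concentration that worked on your test plate, and keep it overnight at −20 °C, tightly capped and in the dark. Take it out about twenty minutes before the practical so that it warms up before anyone opens it.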